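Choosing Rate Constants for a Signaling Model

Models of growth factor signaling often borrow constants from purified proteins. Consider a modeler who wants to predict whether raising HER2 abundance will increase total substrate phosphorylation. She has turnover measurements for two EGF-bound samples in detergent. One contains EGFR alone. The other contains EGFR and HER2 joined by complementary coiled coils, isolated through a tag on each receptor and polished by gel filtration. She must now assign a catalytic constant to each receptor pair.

The prediction depends on the difference between the two dimers, and the second sample may contain both. Ligand-bound EGFR strongly favors itself as a partner, and its homodimers can account for about half of such a preparation. Similar sizes conceal the mixture within one peak. Using the raw rate therefore makes the two dimers seem more alike than they are.

Begin by assessing competition. Label the receptors with different fluorophores and follow them through gel filtration, with and without ligand and tether. Contamination is likely if homodimers form readily while heterodimers require tethering.

Then make the decisive measurement, the molar ratio R of EGFR to HER2 in the assayed pool. Use calibrated fluorescence, and examine successive fractions for drift. Provided that only the two dimers are present, the heterodimer fraction is f = 2/(R + 1). Cryo-EM offers an approximate check if both species are classified and counted before classes are rejected.

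Selective mutations help separate the contributions. Substituting a flexible linker for the EGFR dimerization arm (precursor residues 266–281) disrupts the homodimer but preserves HER2 association and phosphorylation. The corresponding HER2 substitution (270–285) impairs both heterodimer readouts and serves as a negative control. Their suitability for purified kinetics is unestablished, so measure their composition too.

With the EGFR-only turnover, k_AA, measured under matched conditions, calculate the heterodimer constant from the observed turnover per total dimer:

k_AB = [k_obs − (1 − f) × k_AA]/f

The correction lowers the estimate if homodimers are faster and raises it if they are slower. It rests on mass balance and independent activity and has not been validated for these receptors, so compare it with the homodimer-deficient preparation.

Carry the uncertainty in f through the simulation to see whether the prediction holds. If f is unknown, leave k_AB undetermined. Even a corrected constant describes tethered complexes in detergent, whereas cellular EGFR/HER2 contacts are transient.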